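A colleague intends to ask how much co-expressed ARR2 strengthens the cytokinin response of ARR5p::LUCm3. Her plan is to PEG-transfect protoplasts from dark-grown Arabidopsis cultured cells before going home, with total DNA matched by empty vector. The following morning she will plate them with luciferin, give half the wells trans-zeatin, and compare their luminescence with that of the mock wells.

The DNA is properly balanced, but the timetable works against her question. Leaving these cells overnight raises the reporter's brightness while erasing most of its induction over background, so even a responsive promoter can appear indifferent to cytokinin. She should transfect early, wash, and wait only 6 hours before adding 200 µM D-luciferin. After an hour of baseline readings, she should add 1 µM trans-zeatin or mock and keep recording. The dimmer plate will show the response more clearly. I recommend going ahead on that same-day schedule.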